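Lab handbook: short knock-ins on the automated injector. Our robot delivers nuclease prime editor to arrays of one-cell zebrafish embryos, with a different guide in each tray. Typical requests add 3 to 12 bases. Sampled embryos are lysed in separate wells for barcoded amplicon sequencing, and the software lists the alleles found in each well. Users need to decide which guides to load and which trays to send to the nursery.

Picking the tray with the cleanest edited reads can send the wrong fish to the nursery, because a guide can make fewer faulty alleles without making more correct ones.

1. Order a pegRNA with a homology arm. This matters most, giving several times more exact insertions than an armless springRNA, probably by aligning the second junction.
2. Follow the scaffold with about 13 nt of homology template, the insert's reverse complement, and a 10–13 nt primer-binding site. The template and binding site are reverse complements of the PAM-containing strand just downstream and upstream of the cut, respectively. Begin short, since longer extensions can lower yield.
3. Allow no extra yield for an abasic spacer. It limits scaffold read-through, but its boost to exact insertion in human cells has not been detected in embryos. Never count scaffold reads as recoverable.
4. Use end-protected synthetic guides to resist degradation, and incubate trays at 32°C.
5. Load mRNA for 3-bp inserts, since it gives similar yield with fewer indels. Try ribonucleoprotein first for longer inserts, where it may yield more.
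6. Sequence about ten embryos per design, because individuals vary. Classify reads as exact, imprecise insertion, indel-only or unedited.
7. Calculate yield as exact reads over all reads, and precision as exact reads over edited reads. Select trays and animal numbers by yield, since precision climbs whenever faulty products disappear.
8. Outcross the adults and sequence their offspring, because embryo reads do not establish germline transmission.

These rules come from few loci, and a modest spacer benefit is still possible, so trust your pilot. If avoiding indels is the priority, use the nickase PE2 and expect usually lower insertion rates. A springRNA may keep the guide manageable for a long insert, but expect very few exact alleles.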